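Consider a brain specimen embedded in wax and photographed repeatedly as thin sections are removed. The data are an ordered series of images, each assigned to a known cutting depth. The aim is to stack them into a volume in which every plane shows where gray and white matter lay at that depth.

The standard surface-isolating arrangement, s-polarized reflection at Brewster's angle, arctan(n) ≈ 57°, yields mostly knife lines. To see why, write image ≈ mirror reflection + shallow tissue signal + buried signal. At exact alignment, the first term dominates. Far away, it vanishes and buried tissue shows. Hence, holding camera and polarizer still, displace the light a few degrees, maximizing contrast while buried structures stay negligible. Changing this mixture can also reverse gray/white brightness, so assign labels afterward. This explanation is plausible but unconfirmed; find the offset by testing several on one face.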